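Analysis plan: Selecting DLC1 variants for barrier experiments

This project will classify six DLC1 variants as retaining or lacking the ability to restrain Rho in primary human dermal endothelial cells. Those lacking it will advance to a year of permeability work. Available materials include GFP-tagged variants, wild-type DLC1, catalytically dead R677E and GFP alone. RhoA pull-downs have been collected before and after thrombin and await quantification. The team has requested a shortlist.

Ranking the variants by pull-down signal would be the usual first move, but it could label functional proteins as inactive. Even wild-type DLC1 can leave total endothelial RhoA-GTP undiminished while blocking activation at the basal membrane. The shortlist will therefore rest on direct measurement of that pool.

1. **Prepare the cells.** Each construct will be coexpressed with dT-2xrGBD, a relocation sensor for endogenous active Rho. We will match seeding density on fibronectin-coated glass and keep sensor expression as low as a clear control response permits.

2. **Record the basal signal.** Total internal reflection fluorescence (TIRF) imaging will isolate membrane recruitment, which is essential because the sensor does not brighten. With angle and focus held fixed, we will acquire at 10-second intervals over a 3-minute baseline and 12 minutes of thrombin exposure.

3. **Calculate the endpoint.** Background-subtracted mean footprint intensity will be divided by the same cell's baseline mean and plotted over time. Constructs will be compared at 2 minutes across at least three independent experiments. A pilot will set sample size because existing evidence on the effect's magnitude is thin.

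4. **Validate the assay.** GFP and R677E must both rise, and wild type must flatten the response. R677E cannot be the sole reference because it may be dominant negative. Footprint tracking, vehicle additions and an inert membrane marker will check for movement artifacts.

5. **Classify the variants.** At comparable expression, variants resembling wild type will count as retaining inhibition. Those rising like the controls will be shortlisted, and uncertain cases will be repeated.

6. **Add context.** Parallel pull-downs, including total RhoA blots, will show whether bulk activation persists. Thrombin-induced adhesion growth or nuclear YAP will not count as loss of function, since both can occur with active DLC1.

The classification will concern stimulated basal Rho under overexpression. It will not establish resting activity, isoform specificity or action at adhesions.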